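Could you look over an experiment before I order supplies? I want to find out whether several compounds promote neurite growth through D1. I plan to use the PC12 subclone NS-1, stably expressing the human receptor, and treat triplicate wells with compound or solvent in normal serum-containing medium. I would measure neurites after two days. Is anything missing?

You're missing reserpine. Those cells make dopamine that activates their D1, so even your solvent wells will grow neurites. Deplete it with 10 µM reserpine in both solvent and compound wells. Include 10 µM SKF81297, which restores outgrowth under those conditions within 48 hours.

For upkeep, my first try would be growing and plating in 10 µM haloperidol. Wash well the next day, as I suspect leftovers could soften your responses. The cells sprout after washing anyway, so judge every compound against reserpine plus solvent.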